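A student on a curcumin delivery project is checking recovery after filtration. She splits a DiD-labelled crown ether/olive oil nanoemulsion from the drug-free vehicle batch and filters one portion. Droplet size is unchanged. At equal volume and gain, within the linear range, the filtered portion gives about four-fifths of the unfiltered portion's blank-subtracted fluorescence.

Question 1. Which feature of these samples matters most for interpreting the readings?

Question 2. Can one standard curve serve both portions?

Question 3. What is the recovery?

Answer 1. Both portions come from one batch containing no curcumin. Curcumin can dim DiD despite their widely separated spectra when the two share droplets, and that would call for matched loaded and drug-free emulsions, with DiR tried first. Here there is no drug to cause dimming.

Answer 2. Yes. The portions have the same formulation, so an ordinary dilution curve of the unfiltered emulsion applies to both, and DiD remains suitable.

Answer 3. Recovery is 100 × (filtered − blank)/(unfiltered − blank), so she recovered about 80% of the labelled emulsion.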